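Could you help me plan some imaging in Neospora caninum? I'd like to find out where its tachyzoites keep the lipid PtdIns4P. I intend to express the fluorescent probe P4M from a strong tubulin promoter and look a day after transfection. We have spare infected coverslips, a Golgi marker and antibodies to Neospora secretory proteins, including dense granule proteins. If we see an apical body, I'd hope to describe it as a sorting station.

First find out whether that body exists without the probe. In cultured RH-strain tachyzoites of the related parasite Toxoplasma, strong P4M expression often assembles an apical cluster of small vesicles containing dense granule cargo, and then labels it. That effect isn't established for Neospora, but if it carries over, your sorting station could be a product of the transfection.

1. At 24 hours, stain a coverslip with one of your dense granule antibodies. It takes the place of GRA3, the cargo marker used in Toxoplasma.
2. Group vacuoles as bright, faint or untransfected, aiming for about 50 in each group.
3. Judge clustering from the antibody alone, and let your untransfected parasites define the Neospora background. Healthy growth is no substitute for this count.

If the groups agree, continue with P4M and compare the body with your Golgi marker. If clustering follows brightness, treat the body as induced. In that case, try faint cells first, or the weaker-binding probe GOLPH3, both of which work in RH Toxoplasma. Repeat the count, and base your description on whichever leaves the cargo looking as it does in untransfected Neospora.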